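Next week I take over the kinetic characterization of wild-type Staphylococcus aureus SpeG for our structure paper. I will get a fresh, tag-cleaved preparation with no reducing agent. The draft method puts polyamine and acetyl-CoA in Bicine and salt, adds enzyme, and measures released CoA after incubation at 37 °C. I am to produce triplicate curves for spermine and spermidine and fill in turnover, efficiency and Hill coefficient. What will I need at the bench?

I need to replace the draft method. Pre-incubating with polyamine, adding detergent, lowering the temperature, and using far less enzyme with more acetyl-CoA together raise apparent efficiency over a thousandfold. Turnover goes up and half-saturation comes earlier for both substrates. Since it is not established which change does the work, I should not pick among them.

My buffer will be 70 mM Bicine pH 8.0 with 40 mM NaCl and 0.01% Triton X-100. Albumin can be acetylated, so it stays out. On receiving the protein, I will bring it to 100 µg/mL in this buffer and make three sets for −80 °C storage: one with 4 mM spermine, one with 4 mM spermidine and one with neither. Pre-incubation starts in those tubes. The third set stays polyamine-free until its otherwise identical assay, so that I can tell whether pre-incubation deserves any credit.

On the day, treated enzyme becomes a 40× stock in buffer with 0.4 mM of its polyamine. That means about 40 nM monomer for spermine and 100 nM for spermidine, giving 1 and 2.5 nM final. I then dilute twentyfold into buffer holding twice each target polyamine concentration, up to 1.5 mM final, counting about 10 µM carryover. With no established holding time, I need to check whether rates shift on waiting.

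Each 50 µL portion is started with 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0. After five minutes at 22 °C, it gets 100 µL of 6 M guanidine-HCl, followed by 100 µL of 0.4 mM DTNB with 1 mM EDTA, both in 100 mM Tris pH 8.0. Enzyme-free blanks and thiol standards will convert readings at 405 nm into product.

Depletion is still possible at low polyamine, so I will run time courses and first try less enzyme or time if they bend. Comparing Hill and Michaelis–Menten fits, I expect hyperbolic spermine curves and reduced but persistent spermidine cooperativity. The paper will use this whole protocol, with conditions and order of addition spelled out.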